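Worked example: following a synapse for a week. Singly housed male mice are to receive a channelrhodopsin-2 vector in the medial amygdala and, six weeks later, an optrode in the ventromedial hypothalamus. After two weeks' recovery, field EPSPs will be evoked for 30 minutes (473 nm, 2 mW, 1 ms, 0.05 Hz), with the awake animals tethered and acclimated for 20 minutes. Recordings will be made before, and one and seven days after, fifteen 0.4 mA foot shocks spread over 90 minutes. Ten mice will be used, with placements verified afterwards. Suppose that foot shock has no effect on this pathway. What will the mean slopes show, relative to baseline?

With no shock effect, any change would have to come from the preparation or the recording itself. Handling is one candidate, because this pathway responds to stress and social experience. However, brief tethering would have to produce lasting plasticity where fifteen shocks did not, which is unlikely. Your 20 minutes of acclimation should also allow much of the immediate arousal to subside. The test pulses, about 90 per session at 0.05 Hz, are too sparse to be likely to induce plasticity, and they leave channelrhodopsin ample time to recover.

The other candidate is technical drift. Rising opsin expression could increase the slopes, while tissue changes around the optrode could reduce them. By baseline, though, you have eight weeks of expression and two weeks of healing, so both should have largely levelled off. Individual mice may wander, but a substantial shared trend over one further week is unlikely if light delivery stays constant.

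You should expect mean slopes near 100% of baseline at both one and seven days, with ordinary scatter, perhaps 10 to 20% in individual animals as a rough estimate, and no consistent potentiation or depression.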